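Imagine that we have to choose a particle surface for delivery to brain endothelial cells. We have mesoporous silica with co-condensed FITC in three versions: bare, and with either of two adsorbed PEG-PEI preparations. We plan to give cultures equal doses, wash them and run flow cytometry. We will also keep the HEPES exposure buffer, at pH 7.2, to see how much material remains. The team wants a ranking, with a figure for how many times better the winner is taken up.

You will be tempted to divide one cytometry intensity by another. But intensity depends on both the amount of material and its brightness. Adsorbed PEG-PEI makes these particles around 5 to 20 times dimmer in HEPES at pH 7.2, even though you might expect a positive surface to brighten fluorescein.

Could we just multiply the cell signal by that factor? No, because brightness in buffer does not tell us brightness inside a cell. Coated particles can even give more cellular signal than bare ones. Our numerical ranking has to come from a measurement that does not use fluorescein.

So here is the procedure. First, characterise all three versions at 1 mg/ml in 25 mM HEPES, pH 7.2. Excite at 488 nm and record peak emission. Measure both coated versions, as equal polymer loadings can give severalfold different dimming.

Second, deal with the saved liquid. Serially dilute each dosing suspension in exposure buffer, making three sets of standards. Add one part 10 M NaOH to nine parts of each sample, standard and blank. Rock overnight to dissolve the silica, then read everything together at 490 nm excitation and 520 nm emission. Subtract the blank and divide by the matching slope. That tells you how much of each dose's label remains outside the cells.

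Third, and most important, measure the cells independently. One option is elemental analysis of silicon in washed, digested cells, with untreated cells as the blank. Convert silicon to particle mass using each formulation's silicon content, and divide by cell number. Use microscopy to see whether the material lies inside the cells or on their surfaces.

Finally, describe the cytometry qualitatively, and build the team's ranking and ratios from the silicon measurements.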